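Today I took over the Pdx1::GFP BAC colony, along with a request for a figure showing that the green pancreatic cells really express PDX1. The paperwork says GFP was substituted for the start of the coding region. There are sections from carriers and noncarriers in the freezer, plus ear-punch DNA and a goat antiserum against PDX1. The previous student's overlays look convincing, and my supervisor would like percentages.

I must first sequence the junction from the 5′ untranslated region into GFP. Whatever the paperwork says, leftover PDX1 residues could let the antiserum stain the reporter, making my percentages circular. I will also look for cytoplasmic staining that traces GFP where noncarriers show nuclear signal. If I find a fusion, I will express it in PDX1-negative cells and apply the antiserum. If those cells stain, I will drop the old overlays and build the figure using an antibody against a part of PDX1 that the fusion lacks.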